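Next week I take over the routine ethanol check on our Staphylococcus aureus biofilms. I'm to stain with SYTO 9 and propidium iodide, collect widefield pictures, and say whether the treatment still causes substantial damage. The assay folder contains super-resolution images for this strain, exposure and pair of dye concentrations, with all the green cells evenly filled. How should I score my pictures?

Most people would simply count green against red. That can mislead when ethanol-treated staphylococci stain as hollow green rings, which are probably damaged but look much like live cells in widefield pictures. Outcomes vary by lab, so a local check is needed, and ours is already in the folder. With my exact strain, exposure and dye levels, the green cells are solid. That leaves me nothing to correct. I'll count the two colors as usual and judge damage by the red fraction relative to untreated films.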